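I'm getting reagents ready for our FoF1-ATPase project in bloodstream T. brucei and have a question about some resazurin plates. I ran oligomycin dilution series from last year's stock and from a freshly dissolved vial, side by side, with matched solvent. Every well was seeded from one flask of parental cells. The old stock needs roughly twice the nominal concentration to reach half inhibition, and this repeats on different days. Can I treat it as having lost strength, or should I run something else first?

Curves like these arise when the same nominal dose delivers different amounts of active drug, for example after degradation, precipitation or an error in making up a stock. A weaker solution moves the curve toward higher concentrations.

A small oligomycin shift needs more thought when you compare growing ATPase knockdowns with controls. It can then conceal substantial enzyme loss, and blocking the ADP/ATP carrier with carboxyatractyloside discriminates better. Your wells all came from one parental flask, so enzyme abundance does not differ between the series. The ordinary potency comparison applies.

Normalize each series to its solvent controls, fit both curves, and check that their slopes and plateaus agree. Calculate relative potency as EC50(fresh)/EC50(old) for each day, average the log ratios, and back-transform the mean and its confidence interval. If the interval excludes one, report the old stock as weaker, here about half strength. The plates cannot tell you why it is weaker. Discard it, freeze the fresh solution in single-use aliquots, and carry on with your project.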